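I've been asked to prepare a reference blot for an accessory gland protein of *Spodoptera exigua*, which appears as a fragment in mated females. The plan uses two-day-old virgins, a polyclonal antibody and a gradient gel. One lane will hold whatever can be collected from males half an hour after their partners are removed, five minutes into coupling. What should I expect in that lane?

My first guess is very little material, all of it uncut. But that treats the removal of one participant as though it stopped everything that usually happens in her presence. A process already under way may carry on, if the remaining participant has what it needs. Here I'd be assuming that both building and cutting depend on the female. I could then mistake a real fragment for bad handling, or use a processed sample as my intact standard.

What this moth does has to be known, since it can't be deduced. A male separated at five minutes goes on to complete his spermatophore. At least one accessory gland protein is cleaved in it, pointing to a protease of his own. Mine may be cut too, though that evidence covers only one protein.

The half hour is arbitrary, so I'll watch a few pilot males to learn when growth stops, and collect at completion. I'll snap-freeze at once and extract with protease inhibitors. For the protein as it is before transfer, I'll load accessory glands from virgin males.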